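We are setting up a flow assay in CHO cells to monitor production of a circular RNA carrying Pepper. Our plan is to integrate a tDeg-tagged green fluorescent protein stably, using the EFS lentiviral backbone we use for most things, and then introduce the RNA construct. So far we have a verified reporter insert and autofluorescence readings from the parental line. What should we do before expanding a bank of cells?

Compare promoters before banking. Too much reporter can apparently outrun degradation and glow without Pepper, while too little gives weak signal. In transient HEK293T work, even EFS can overshoot, giving roughly twofold activation where UbC gives roughly tenfold. That guidance is thinly supported and may not transfer to stable CHO cells. Make UbC, miniCMV and EFS pools, then measure each with and without comparable Pepper at your assay time. Divide the induced mean by the uninduced mean, and bank the pool with the highest ratio that is nearly dark uninduced and clearly detectable when induced.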